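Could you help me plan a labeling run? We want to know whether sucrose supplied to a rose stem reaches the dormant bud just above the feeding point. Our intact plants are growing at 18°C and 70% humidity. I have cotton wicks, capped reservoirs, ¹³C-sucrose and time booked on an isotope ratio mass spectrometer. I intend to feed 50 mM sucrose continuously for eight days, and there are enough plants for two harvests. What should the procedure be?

Use the wicks you have. The choice of route depends on sugar concentration: solutions of 300 mM or stronger can leave crystals along even a protected wick, and they call for feeding through a cut leaf rachis. Your 50 mM feed is only a quarter of the 200 mM working limit for cotton, so ordinary stem feeding is appropriate.

1. Prepare 50 mM total sucrose, about 17.1 g/L, with about 3% of it supplied as ¹³C-sucrose.
2. Randomly assign plants to labeled solution or water, with separate plants for each harvest. The water group provides the natural isotope baseline. If you also want to interpret bud growth, add a 50 mM mannitol group as an osmotic control.
3. Pierce a 0.5 mm hole through each stem roughly 5 mm beneath the chosen node. Pull a wetted wick through and place its end in the reservoir. Treat all groups alike so that their wounds match.
4. Cover the exposed cotton and keep the reservoirs filled. As routine care, check that the wicks remain wet and clean.
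5. Harvest on days four and eight. Collect the internode bearing the bud and the internodes on either side, keeping wick fibers and spilled solution out of the samples.
6. Collect the buds separately. This matters most for your question, because label in the stem does not establish that a bud imported it. Ask the facility how much dry tissue it needs, since small buds may have to be pooled.
7. Dry and grind the samples, then measure R, the ¹³C:¹²C ratio. Calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000.

Compare each tissue with its water-fed counterpart from the same day. Enriched internodes demonstrate delivery to the stem, while enriched buds demonstrate that carbon from your solution reached the buds themselves.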